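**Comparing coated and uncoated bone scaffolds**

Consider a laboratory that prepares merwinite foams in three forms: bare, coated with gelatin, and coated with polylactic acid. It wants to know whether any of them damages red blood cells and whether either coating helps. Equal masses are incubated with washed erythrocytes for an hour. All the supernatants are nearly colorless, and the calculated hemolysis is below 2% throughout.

Declaring the three foams equally harmless would confuse the start of a reaction with its outcome. Merwinite continues to alter the surrounding solution, and by the next day one foam may have lysed a substantial fraction of the cells while another has spared them.

A sound comparison therefore includes both 1 and 24 hours, with separate triplicate tubes. A reasonable, though unvalidated, loading is 90 mg of scaffold in 0.9 mL of 1% washed erythrocytes in sterile phosphate-buffered saline. Each incubation carries its own saline negative, water-lysed positive and cell-free scaffold blanks, since cells weaken and particles accumulate overnight.

After incubation at 37 °C, pellet the cells and centrifuge the supernatant again. Define A as absorbance at 541 nm minus that at 700 nm, corrected for the corresponding blank. Within each time point:

Hemolysis (%) = 100 × (A_sample − A_negative)/(A_positive − A_negative).

Present both results, and compare coatings on the later one. The customary 2% and 5% limits were devised for short tests. The evidence for delayed lysis is also narrow, so its size must be measured for each ceramic.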